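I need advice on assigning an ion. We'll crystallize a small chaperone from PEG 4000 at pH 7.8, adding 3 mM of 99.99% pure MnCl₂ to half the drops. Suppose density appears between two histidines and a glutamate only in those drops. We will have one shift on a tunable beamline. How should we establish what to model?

Your label would naturally come from the recipe, but a site selects by affinity as well as abundance. Where the intended occupant binds feebly, an unlisted trace can probably rival it. Zinc is the candidate at these residues, and a pure salt doesn't exclude it, because protein and labware can supply it too. Checking manganese alone would then credit it with too much.

Treat the site as possibly mixed, or even mainly zinc, despite its dependence on MnCl₂. Begin the shift with 12 keV emission spectra of crystals from both sets of drops. On one occupied crystal, collect low-dose anomalous data at 6.50 and 6.60 keV for manganese, at 9.60 and 9.70 keV for zinc, and across the edge of every other metal that fluoresces. Scale the peaks to well-ordered sulfurs and model each element that jumps. If time runs out before the competitors are measured, mark the assignment provisional.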